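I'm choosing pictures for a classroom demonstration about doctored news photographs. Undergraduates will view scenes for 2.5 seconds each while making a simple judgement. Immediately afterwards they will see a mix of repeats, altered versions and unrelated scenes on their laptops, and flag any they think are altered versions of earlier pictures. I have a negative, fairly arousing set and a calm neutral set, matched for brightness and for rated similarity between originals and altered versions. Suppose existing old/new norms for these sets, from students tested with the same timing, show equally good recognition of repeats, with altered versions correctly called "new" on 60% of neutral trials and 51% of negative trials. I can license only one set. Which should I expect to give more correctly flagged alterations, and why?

The norms give neutral pictures a nine-point advantage in calling altered versions new. Brightness and rated similarity are matched, and the timing is the same, so none of those readily explains the gap. The test is immediate, which also makes any emotional benefit from consolidation irrelevant.

The response required is different, though. In the norms, a student could correctly call an altered picture new either by noticing the change or by failing to connect it with anything seen earlier. In the classroom, only the first student would flag it, while the second would treat it as unrelated. Likewise, an old response could come from someone who missed the change or from someone who sensed a difference but felt that the scene was clearly one already shown. The second person could produce a correct flag when offered that choice.

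Equal recognition of repeats is the best argument for taking the neutral advantage at face value, since it suggests similar amounts of forgetting. Yet exact repeats supply every original cue. They do not establish that altered versions bring their originals to mind equally well in the two sets.

Arousing scenes tend to have a memorable central event, which should survive an alteration and prompt recall of the original. That pulls people towards old in a two-choice test, but supplies the link needed to identify a doctored version. A changed calm scene may more easily pass as just another street or room. Arousal could draw attention away from peripheral edits, but nothing given suggests that the edits are mainly peripheral.

I would license the negative set, expecting somewhat more correct flags because its altered pictures should more often be recognised as versions of something seen. My confidence is only modestly better than even, since the norms never measured this judgement. I would tell students explicitly that a familiar scene with any changed detail counts as altered.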